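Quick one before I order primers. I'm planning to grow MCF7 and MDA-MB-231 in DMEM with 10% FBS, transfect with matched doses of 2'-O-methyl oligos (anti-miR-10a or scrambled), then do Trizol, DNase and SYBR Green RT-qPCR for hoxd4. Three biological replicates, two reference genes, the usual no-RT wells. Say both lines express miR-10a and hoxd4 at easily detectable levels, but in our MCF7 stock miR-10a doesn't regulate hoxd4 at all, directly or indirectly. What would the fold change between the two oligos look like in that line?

Your fold change compares two sets of transfected cells that differ only in oligo sequence. The anti-miR may block miR-10a perfectly well, but if miR-10a has no direct or indirect influence on hoxd4 in your MCF7 stock, that blockade has no route to the transcript. Expressing both at good levels doesn't create one, although it does keep your qPCR away from the noisy detection limit.

It is fair to wonder whether the transfection reagent or the 2'-O-methyl chemistry could shift hoxd4 through cell stress. They might do so relative to untreated cells, but both arms receive the same chemistry, dose and delivery, so the shared effect cancels in your ratio. To produce a convincing difference, one oligo would need a sequence-specific off-target effect large enough to move hoxd4 by roughly 1.5- to twofold. That is possible for any oligo, but nothing here makes it likely.

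Expect a fold change of about 1 for anti-miR-10a over scrambled in MCF7, meaning a ΔΔCt near zero. As a rough guide, individual replicates might fall between 0.8 and 1.25, with no consistent direction, regardless of what MDA-MB-231 does. Your design should report that null result correctly, so go ahead and order the primers.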